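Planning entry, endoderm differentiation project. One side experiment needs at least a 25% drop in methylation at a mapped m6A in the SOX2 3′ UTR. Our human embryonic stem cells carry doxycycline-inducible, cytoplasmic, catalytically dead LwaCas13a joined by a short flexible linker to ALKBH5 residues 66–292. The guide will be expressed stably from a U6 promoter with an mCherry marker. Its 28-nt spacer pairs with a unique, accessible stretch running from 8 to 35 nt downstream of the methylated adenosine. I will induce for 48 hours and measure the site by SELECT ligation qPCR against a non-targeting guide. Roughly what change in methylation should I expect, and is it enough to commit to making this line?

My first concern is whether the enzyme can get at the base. Where can a catalytic domain on a short linker actually work? Trimming ALKBH5 to its core may weaken its own grip on RNA, leaving it dependent on exactly where Cas13 holds it. Its window could be narrow, and I cannot borrow a spacing from editors built with another Cas13 or the full-length enzyme.

The enzyme's preference for single-stranded RNA would suggest putting the guide beside the site, as mine is. Nothing in that reasoning warns of what was found when this fusion was tested: it tends to work when the spacer covers the methylated adenosine, and to fail when the spacer lies even a few nucleotides away. How it reaches a covered base is unknown, and the boundary rests on thin evidence. Comparing an overlapping guide with mine by SELECT would reveal it at this site.

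I expect little or no demethylation from the +8 to +35 guide, so I will not commit to that line. I will redesign the spacer to span the adenosine, about −14 to +13. Since removal will probably be partial, I will confirm the 25% drop with SELECT normalized to an unmethylated SOX2 position.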